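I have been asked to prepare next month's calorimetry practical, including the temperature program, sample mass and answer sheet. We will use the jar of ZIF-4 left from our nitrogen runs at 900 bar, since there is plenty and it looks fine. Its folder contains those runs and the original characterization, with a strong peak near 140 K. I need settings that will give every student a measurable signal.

My first thought is to bracket 140 K, but that number predates the nitrogen. The gas gets into these pores, and hours of exposure can change the powder for good even far below its quoted collapse pressure. The peak could now lie tens of kelvin higher and be roughly a tenth as strong. My students might record only baseline.

So I will treat the jar as an unknown and scan it at ambient pressure from below the old peak to room temperature. That sets the program. Next I need quantitative diffraction on each side of whatever peak I find, to count the dense polymorph and the framework that no longer switches. Subtracting those mass fractions from one gives f.

Which entropy sets the portion size? The pan holds inactive powder too, so I want m = Q/[TΔS(total)], with Q a comfortably detectable heat and both other values newly measured. The answer sheet will also give ΔS(total)/f for the active crystals, as a lower bound if my phase accounting is incomplete.

I cannot count on pumping the jar back to health. Reactivation is untested, and the dense phase is unlikely to revert. I will rescan just before class in case the signal has faded further.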